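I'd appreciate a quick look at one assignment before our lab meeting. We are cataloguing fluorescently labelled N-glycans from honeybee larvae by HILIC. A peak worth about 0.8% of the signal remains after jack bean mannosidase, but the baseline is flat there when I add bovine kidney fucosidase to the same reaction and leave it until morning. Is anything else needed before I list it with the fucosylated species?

Peaks can behave this way when a GlcNAc cap blocks mannosidase until an impurity removes it. Your fucosidase may hold up to about 0.2% β-N-acetylglucosaminidase, seemingly enough to uncap so little material by morning, with no fucose involved. That remains a hypothesis for your sample, so do two things before listing it. Incubate some fresh sample with just glucosaminidase, and look for earlier elution than in an undigested control, which indicates the cap. Then measure the peak's mass. List it as fucosylated only if the composition includes fucose (146.06 Da), as distinct from extra GlcNAc (203.08 Da).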